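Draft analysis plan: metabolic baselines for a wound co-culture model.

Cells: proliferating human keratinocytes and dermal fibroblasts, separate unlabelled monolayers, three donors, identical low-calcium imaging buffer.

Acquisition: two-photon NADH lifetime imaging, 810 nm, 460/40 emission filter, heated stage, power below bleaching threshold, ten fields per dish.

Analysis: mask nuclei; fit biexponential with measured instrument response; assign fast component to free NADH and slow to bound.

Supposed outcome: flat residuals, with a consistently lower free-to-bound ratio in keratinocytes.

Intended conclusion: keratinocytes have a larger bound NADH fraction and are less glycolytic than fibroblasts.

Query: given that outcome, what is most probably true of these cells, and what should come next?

The intended conclusion requires that the collected photons come mainly from NADH in both cell types. Shared buffer, controlled temperature and low power make environmental differences and bleaching unlikely explanations. Separate monolayers exclude mixing of cell types, and second harmonic light from any collagen would fall at 405 nm, outside the filter. NADPH will contribute, although that limitation applies to any such measurement.

The excitation wavelength matters more. Two-photon excitation of NADH is efficient around 710 to 750 nm and has fallen steeply by 810 nm, so other fluorophores can take a larger share of the signal. Keratin is autofluorescent, can be excited there and emits within the 440 to 480 nm window. Low calcium limits differentiation, but proliferating keratinocytes still contain abundant keratins 5 and 14, whereas fibroblasts build their intermediate filaments from vimentin. Masking nuclei leaves this cytoplasmic difference intact.

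Keratin fluorescence has a nanosecond decay component, much slower than the roughly 0.4 ns of free NADH. A biexponential fit could absorb it into the slow term and still give flat residuals. That would lower the apparent free-to-bound ratio specifically in keratinocytes, and would do so in every donor.

The most probable reading is therefore that keratin contributes to the lower ratio, although its share is uncertain and a real metabolic difference could coexist with it. The outcome would not establish that keratinocytes are less glycolytic.

The next step is to image the same fields at about 740 nm as well as 810 nm, before and after respiratory inhibition with rotenone. A gap that narrows at 740 nm, together with a slow keratinocyte signal at 810 nm that barely responds to rotenone, would support structural fluorescence. The metabolic conclusion should wait for that comparison.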